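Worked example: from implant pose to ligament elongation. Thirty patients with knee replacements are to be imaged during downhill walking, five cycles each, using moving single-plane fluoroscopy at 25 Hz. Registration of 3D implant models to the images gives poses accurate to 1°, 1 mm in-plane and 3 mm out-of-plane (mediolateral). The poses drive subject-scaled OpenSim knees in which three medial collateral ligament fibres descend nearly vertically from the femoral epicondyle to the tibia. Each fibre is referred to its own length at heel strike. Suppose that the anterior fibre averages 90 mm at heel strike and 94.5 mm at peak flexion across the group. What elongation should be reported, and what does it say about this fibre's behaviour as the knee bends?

Model registration relies on rigid objects with known shapes and sharp outlines, which metal implants provide. Its weak direction is depth, so the 3 mm mediolateral error deserves a check. Because your fibre runs nearly vertically, that error lies almost perpendicular to it and changes a 90 mm length by only about 0.05 mm. Even with a 10° tilt, the change is roughly 0.5 mm, against your 4.5 mm. The in-plane and rotational errors act more directly, at roughly 1 mm per pose, but their random part averages down across thirty patients.

The ligament model supplies the distance between attachments, which represents tissue stretch only when the fibre is taut. Heel strike need not be its slack length, so you cannot infer absolute strain or force.

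Report an elongation of 4.5 mm, or 5.0% relative to heel strike, calculated as 4.5 divided by 90. The anterior fibre is not isometric: it lengthens between heel strike and peak flexion, consistent with the front of the ligament tightening as the knee bends. The depth uncertainty does not change that reading.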